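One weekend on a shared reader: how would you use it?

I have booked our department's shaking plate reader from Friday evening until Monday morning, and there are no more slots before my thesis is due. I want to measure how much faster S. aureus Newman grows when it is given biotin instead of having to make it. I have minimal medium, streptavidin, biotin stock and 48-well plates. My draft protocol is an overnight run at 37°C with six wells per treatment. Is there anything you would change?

**Accepted answer**

Set the reader to 30°C and use the whole weekend. The temperature matters more than anything else in your protocol. It is tempting to assume that sparing cells an expensive synthesis must speed them up, but at 37°C making biotin may not limit them at all. Seven degrees cooler, expect something like four hours per doubling without it and between two and three with it.

Those are only planning figures. Experience differs from lab to lab, so treat your plate as a check on whether this holds for Newman in your medium.

Before Friday, treat the medium with streptavidin to take out stray biotin. Even a few nanomolar would feed your supposedly unsupplemented wells. Start three separate overnight cultures so that your replicates are not all from one tube, and borrow a biotin synthesis mutant if you can. It should stay flat unless you supplement it.

On the day, wash each culture once and bring it to OD600 0.0001. That normally makes starvation passages unnecessary. I would not raise the inoculum without a trial, since more cells carry in more vitamin. Load 500 µL per well with either zero or 4 nM biotin, include medium blanks, and shake with a reading every 15 minutes. This format works, though others may too.

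An overnight run would end too soon. The time needed is lag + doubling time × log2(target OD/starting OD). Going from 0.0001 to 0.1 takes about ten doublings, so the slow wells need roughly 40 hours plus any lag.

On Monday, subtract the blanks, plot ln(OD) against time, and fit the straight exponential stretch for each well. Each doubling time is ln2/slope. Put the medium and temperature next to the numbers in your thesis. If the treatments match, limit your conclusion to those conditions and name another temperature as the next test.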